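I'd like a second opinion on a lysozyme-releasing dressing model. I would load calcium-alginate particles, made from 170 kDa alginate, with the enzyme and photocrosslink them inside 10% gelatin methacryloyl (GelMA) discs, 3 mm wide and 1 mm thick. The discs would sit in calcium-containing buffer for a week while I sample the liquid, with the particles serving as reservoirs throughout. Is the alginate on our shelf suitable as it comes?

Yes. Chain length becomes a washout problem when the particles are supposed to leave pores behind. In small GelMA discs, 170 kDa alginate lingers after two days in citrate, while heat-shortened alginate clears. That outcome varies by lab, so people making pores should check with labeled alginate.

Your particles are reservoirs that must stay for the whole week, and nothing depends on removing them. You need neither shortening nor a clearance check. Load the shelf alginate with lysozyme, cast the discs and start sampling.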